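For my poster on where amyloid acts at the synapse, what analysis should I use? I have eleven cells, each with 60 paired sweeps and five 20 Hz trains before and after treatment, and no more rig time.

I'd weigh paired-pulse ratio, variance analysis and the trains together, since under amyloid an unchanged ratio alone can't exclude a presynaptic site. First plot EPSC amplitude over time to establish the effect, excluding cells whose series resistance changed by more than about 20%.

- Calculate paired-pulse ratio as the mean second response divided by the mean first, since averaging individual ratios inflates it. Depression with a higher ratio suggests reduced release probability, and the reverse suggests an increase.
- Calculate 1/CV² (mean squared over variance) from the first responses, subtracting baseline noise variance. Plot its after/before ratio against that of the mean. Depression with unchanged 1/CV² suggests smaller quantal size, while a proportional or greater fall suggests fewer quanta. Use stable stretches, because drift inflates variance.
- Average each set of five trains and normalize to the first response. Less depression supports reduced release probability. Estimate pool size from cumulative amplitudes only if responses reach a strongly depressed plateau, which 20 Hz may not achieve.

Show each cell as connected before and after points, with paired tests and confidence intervals using cells as your n. If the measures agree, title the result "consistent with" that site. If 1/CV² falls but the ratio holds, consider lost release sites or postsynaptic silencing, which these data can't separate. Without vehicle time controls, mention rundown as a limitation.

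Report a flat ratio as "does not exclude altered release." Amyloid might hide an increase by desensitizing AMPA receptors at rest, biasing the ratio upward, though this is unconfirmed and may not apply to your synapses. List FM1-43 or pHluorin imaging as the future check, since both measure release independently of those receptors.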